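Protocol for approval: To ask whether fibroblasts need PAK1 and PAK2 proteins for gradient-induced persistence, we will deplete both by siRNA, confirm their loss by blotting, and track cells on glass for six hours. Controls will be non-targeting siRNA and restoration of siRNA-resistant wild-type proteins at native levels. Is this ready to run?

Comments: Off-target silencing is the obvious concern, and the add-back addresses it. Disabling a kinase can also mislead if the inert protein stays behind and organises other signals. Drug-inhibited or kinase-dead PAK apparently boosts PI3K signalling this way in fibroblasts. Results vary between labs, so users of those tools should check phospho-AKT, cortactin rings and PI3K co-inhibition before inferring a catalytic requirement.

That problem requires inactive PAK to accumulate. Depletion takes the protein away, and your question concerns the protein as a whole, so proceed as drafted.

1. Confirm depletion and add-back by blot.
2. Track each group with and without a gradient, comparing persistence over equal durations.
3. If depletion weakens the response and add-back restores it, report that the full response needs PAK protein.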